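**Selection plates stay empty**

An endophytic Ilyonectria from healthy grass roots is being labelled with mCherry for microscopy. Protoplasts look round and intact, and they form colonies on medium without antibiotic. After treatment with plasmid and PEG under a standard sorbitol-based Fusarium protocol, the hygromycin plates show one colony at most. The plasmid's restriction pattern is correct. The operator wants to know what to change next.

The usual response is to adjust PEG alone or switch to whichever sugar gives the best regeneration. Both can miss the fault. An unsuitable buffer sugar can keep yields near zero across PEG levels, even if protoplasts grow well on it.

**Put mannitol in both the STC buffer and the PEG.** In this genus, that can mean tens of times more transformants.

1. Combine 20 g mannitol, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0), adding water to 100 mL. Use this STC to prepare 40% PEG4000. Expect to warm it and check for crystals, as it is close to its solubility limit.
2. Harvest mycelium at 72 hours, since younger cultures release fewer protoplasts. Digest for 2–3 hours at 30 °C in 0.7 M NaCl containing 10 mg/mL lysing enzyme and 20 mg/mL driselase. Do not omit the driselase.
3. Resuspend in STC at 2 × 10⁷/mL. Chill 200 µL with 10 µg plasmid on ice for half an hour, trickle in 1 mL PEG solution, and leave another half hour.
4. Rest the cells overnight at 20 °C in TB3, which contains 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre.
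5. Set them in TB3 agar with 10 µg/mL hygromycin, and move colonies to 25 µg/mL. Following six subcultures, compare PCR and fluorescence with the untransformed isolate.

This advice rests on very few isolates, and the mechanism is unknown. Check it by running mannitol, sorbitol and sucrose against 20%, 40% and 60% PEG, three tubes each, without changing protoplast batch, DNA or plates. Include sucrose at 1.10 M to match molarity, and keep the condition that yields the most transformants. Sucrose may still help in the plating medium, which should be tested separately.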